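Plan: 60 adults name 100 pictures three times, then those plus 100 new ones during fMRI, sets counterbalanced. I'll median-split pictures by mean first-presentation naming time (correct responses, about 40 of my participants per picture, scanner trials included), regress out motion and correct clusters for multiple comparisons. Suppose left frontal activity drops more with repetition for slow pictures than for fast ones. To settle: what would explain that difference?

The obvious reading is that slowly named pictures demand more word retrieval and selection, leaving more work for repetition to save. Could the split be circular, since each person's own times help define it? Each supplies only about a fortieth of a picture's mean, so a trial that is 200 ms slow moves it by 5 ms, against differences between pictures of roughly 100 ms or more. Only a few borderline pictures could switch sides, far too few to generate the effect. The obvious reading holds: harder pictures initially draw more left frontal processing, and they benefit more from priming.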